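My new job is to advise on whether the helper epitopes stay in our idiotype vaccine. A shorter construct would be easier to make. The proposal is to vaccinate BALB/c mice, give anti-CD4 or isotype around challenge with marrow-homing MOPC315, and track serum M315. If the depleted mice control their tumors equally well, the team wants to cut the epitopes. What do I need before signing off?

That rule assumes the antibody does nothing except take away help. Yet in vaccinated BALB/c mice, anti-CD4 seems to hold back this very tumor. Low M315 could mean that helpers don't matter, or that their loss was balanced by the antibody's restraint. We could end up discarding a useful part of the vaccine. Even perfect depletion and a well-matched isotype wouldn't separate those readings.

So I'll add two sets of mice that get tumor but no vaccine, one on anti-CD4 and one on isotype, with the same injection days and bleeds as the rest. Slower M315 accumulation on anti-CD4 would reveal an effect capable of concealing lost help. Equal curves wouldn't exclude one that needs vaccination to appear.

If I see slowing, I'll try moving T cells from vaccinated donors into naive mice before challenge, one portion complete and the other sorted free of CD4 cells. I can't count on that working here, so it starts as a small pilot.

I won't approve cutting the epitopes on unchanged protection alone.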